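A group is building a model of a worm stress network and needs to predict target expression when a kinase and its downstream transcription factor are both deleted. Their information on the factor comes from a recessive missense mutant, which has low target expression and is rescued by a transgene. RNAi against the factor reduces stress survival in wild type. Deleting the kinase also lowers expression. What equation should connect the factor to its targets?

Begin with what generates the measurement. As a toy model, write expression as E = b(1 + A)/(1 + R), where b is factor-independent transcription, A is activation by the signaled protein and R is repression by the unsignaled protein.

A null gives E = b. A protein trapped in its unsignaled state gives b/(1 + R). Neither induces, so both survive stress poorly. Competition from normal protein can make the trapped allele recessive and rescuable. The existing data therefore cannot justify the obvious choice of R = 0.

Knocking down the factor in the missense mutant drives any R toward zero. Do this beside wild type, with empty-vector controls and verified depletion. Rising expression shows that the mutant protein was repressing, and that its expression level cannot stand in for b.

Measure b in true nulls, using several endogenous targets with and without stress. Lost induction relative to wild type supports the A term. The double deletion should give b, which exceeds the kinase deletion alone if R is positive. Build that strain to check, since a shortfall suggests another kinase output that the model needs.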